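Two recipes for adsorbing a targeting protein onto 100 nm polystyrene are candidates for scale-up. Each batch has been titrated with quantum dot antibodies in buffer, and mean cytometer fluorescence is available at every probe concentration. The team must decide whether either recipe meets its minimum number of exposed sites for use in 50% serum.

Begin with one event. It contains N = CV particles, where C is concentration and V is illuminated volume. Lone particles scatter too weakly, so choose a large N: 10¹²/mL in 2 pL gives 2,000.

Let each particle carry n epitopes, of which a fraction a is reachable, and let each bound dot contribute signal q. At probe concentration c, background-corrected fluorescence is

F = N·n·a·q·cʰ/(Kʰ + cʰ),

with half-saturation K and Hill slope h. The plateau is therefore N·n·a·q.

Buffer data cannot supply a for serum. Titrate unwashed samples in both buffer and target-depleted serum at fixed N and settings. Expect a plateau ratio around 0.05–0.2 despite depletion, although evidence covers few coatings.

Now isolate the factors. Full staining after serum exposure and washing shows that n is unchanged. Full brightness when prelabelled particles enter serum shows that q is unchanged. With residual free target excluded, only a remains.

Calibrate against same-batch dots by fluorimetry and judge each recipe on its serum count, which may be ten- to twentyfold lower.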